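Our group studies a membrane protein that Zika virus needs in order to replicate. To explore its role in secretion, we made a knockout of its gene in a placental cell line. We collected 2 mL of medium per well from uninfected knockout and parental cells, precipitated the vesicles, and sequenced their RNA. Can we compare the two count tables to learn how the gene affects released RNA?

Reads arise by sampling the RNA in everything that precipitates, so pellet RNA equals host-released material plus virion contents. During flavivirus infection, the second term distorts the comparison, which motivates heating the medium to 56°C with RNase A to open virions and digest their RNA. Both of your lines were uninfected, so that term is zero, whatever the gene does for Zika. Pellet RNA therefore reduces to host-released material, and no heat treatment is needed. Normalise your existing counts and compare knockout with parental replicates in the ordinary way.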